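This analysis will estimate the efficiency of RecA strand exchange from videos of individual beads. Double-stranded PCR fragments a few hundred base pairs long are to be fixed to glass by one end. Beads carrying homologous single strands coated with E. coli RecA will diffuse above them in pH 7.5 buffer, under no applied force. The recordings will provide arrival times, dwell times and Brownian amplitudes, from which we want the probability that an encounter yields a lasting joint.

The proposed targets have no single-stranded ends. Short, immobilized duplexes of this kind almost never exchange at pH 7.5, although blunt DNA reacts in bulk, so there would be next to nothing to analyze.

We will therefore anneal a shorter outgoing strand to the middle of the anchored strand, exposing 35–40 nucleotides on each side, all complementary to the invader. The hybrid will be gel-purified to remove unpaired anchors.

Efficiency will equal wash-resistant tethers divided by encounters outlasting free diffusion, meaning over 200 ms for 200 nm beads. It does not measure the fraction of targets converted. We anticipate 0.1–0.2, with about 0.01–0.03 in controls lacking RecA, using heterologous DNA or substituting ADP. Only tethers moving like a full-duplex standard, roughly two thirds, will count as products.

Exposed ends may let the reaction begin by annealing, so we will draw no conclusions about initiation inside intact duplex. Should that become the question, we will use blunt targets at pH 6.5, expect about one success in twenty, and triple the encounters recorded. These planning values have a narrow basis and will be checked in a pilot.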